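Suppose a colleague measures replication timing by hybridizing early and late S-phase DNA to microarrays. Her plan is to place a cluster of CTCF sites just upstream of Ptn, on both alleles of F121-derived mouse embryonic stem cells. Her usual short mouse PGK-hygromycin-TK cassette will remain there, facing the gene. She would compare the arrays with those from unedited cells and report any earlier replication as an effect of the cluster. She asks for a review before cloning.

Switch the marker to human PGK, keep its transcript short with a polyA signal, and add two independent cassette-only clones. At this position, mouse PGK can advance replication without any test element, while the short human PGK version gives no detectable advance. The change occurs in the cells, so arrays are just as open to misreading as sequencing is.

She should first compare the cassette-only clones with unedited cells. If they match, she should use them as her baseline and credit the cluster only with an advance beyond them.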